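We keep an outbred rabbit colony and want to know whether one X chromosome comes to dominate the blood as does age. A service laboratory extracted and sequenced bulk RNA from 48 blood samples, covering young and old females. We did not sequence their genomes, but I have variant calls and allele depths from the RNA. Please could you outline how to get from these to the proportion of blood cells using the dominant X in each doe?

Your allele depths are sums over all the RNA that entered each tube. If it came from one doe whose cells favor one X, X-linked counts become uneven while autosomal counts stay near even. If another animal's RNA is present, counts can shift on every chromosome. Broadly imbalanced samples do occur, though mixing is only one plausible explanation. They can give a convincing, tightly estimated X ratio despite reference-bias filtering, and a few in one age group could mimic an age effect.

First, prepare the sites. Correct for mapping bias, insist on ten reads for both alleles individually, and represent each gene by its deepest SNP. Eliminate SNPs whose colony-wide mean reference fraction is below 0.40 or above 0.60.

Second, cut out pseudoautosomal and escape regions. Among does provisionally scoring at least 0.70, flag megabase windows averaging less than about 0.65. Reduce both values if skewed does are scarce.

Third, replace each reference fraction r with x = max(r, 1 − r). Using no fewer than ten SNPs, estimate μ between 0.5 and 1 by maximum likelihood from Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

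Fourth, and most important, repeat the calling, filtering and fitting for each doe on the two autosomes whose lengths best match the X, changing no thresholds. Make sure your balanced samples land around 0.50–0.60.

Fifth, discard every sample with either autosome at 0.60 or higher, however good its X looks. Draw pairwise plots of the three estimates. A rise in all three signals a sample-wide effect. A rise in a single autosome suggests another allelic effect from which the X may not be free.

Finally, compare ages using the retained does, treating μ as the approximate proportion of sampled cells with the same active X. You cannot tell which parent supplied it, or reliably distinguish values under 0.60 from balance. Artifacts confined to the X can still pass. If you expect almost total dominance in old does, obtain DNA genotypes, since RNA calls will miss it.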